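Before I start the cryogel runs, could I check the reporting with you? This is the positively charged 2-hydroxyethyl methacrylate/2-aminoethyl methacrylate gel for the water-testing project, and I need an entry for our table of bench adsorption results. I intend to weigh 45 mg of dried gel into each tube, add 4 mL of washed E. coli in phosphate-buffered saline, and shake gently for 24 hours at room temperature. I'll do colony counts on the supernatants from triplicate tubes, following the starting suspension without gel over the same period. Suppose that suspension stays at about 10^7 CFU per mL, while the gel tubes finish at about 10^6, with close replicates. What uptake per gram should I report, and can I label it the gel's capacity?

The straightforward reading is that the gel removes 90% of the cells. A drop of 9 × 10^6 CFU/mL in 4 mL is 3.6 × 10^7 CFU, and dividing by 0.045 g gives 8 × 10^8 CFU per gram. Your steady gel-free suspension rules out ordinary die-off or loss to the tubes.

Could salts or organic matter in real water undo that? They could change capture in the field, but this entry describes a bench test in a stated buffer, so they don't affect it.

Could it be the capacity, then? That would require saturated gel, and one starting concentration can't show that. You only offer about 8.9 × 10^8 CFU per gram, and most of it is taken up. You would need to raise the load until uptake levels off.

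So the number holds, labelled as uptake under these conditions: about 8 × 10^8 CFU/g dry gel by supernatant depletion (90% removal; 45 mg, 4 mL PBS, initially 10^7 CFU/mL, 24 hours, room temperature, n = 3).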